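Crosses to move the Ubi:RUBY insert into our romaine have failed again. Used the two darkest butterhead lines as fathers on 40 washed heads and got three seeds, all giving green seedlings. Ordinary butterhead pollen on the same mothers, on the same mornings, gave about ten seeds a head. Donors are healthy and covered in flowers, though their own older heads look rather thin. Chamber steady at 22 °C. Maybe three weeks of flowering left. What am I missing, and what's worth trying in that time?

Your donors are probably largely male sterile, so reverse the cross. Deep red lettuce expressing RUBY from the lettuce ubiquitin promoter can look healthy and make yellow pollen yet fail as a father, while still setting seed with wild-type pollen. The cost of making pigment may be why, but that's unproven. The control crosses clear the mothers, technique and chamber, while the donors' thin heads suggest they can barely self. The other candidate is a tissue culture abnormality such as tetraploidy, though that is less likely in two independent events. The three green seedlings are probably romaine selfs.

1. Start reciprocal crosses tomorrow, putting romaine pollen on 20 to 30 washed heads per dark line. Tag them and harvest two to three weeks later, expecting tens of seeds per line. This is your best chance. Red no longer proves a cross, so confirm hybrids with a marker that distinguishes the parents, or provisionally by leaf shape.
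2. The same morning, compare freshly opened donor and ordinary butterhead florets under a microscope, using Alexander stain if you have it. Scant or shrivelled pollen supports the diagnosis, although stained grains aren't necessarily functional. Count filled seeds in ten old heads per plant too.
3. Also try lighter red lines with plentiful pollen and full selfed heads as fathers, if any are flowering and any RUBY event will do. Red seedlings from romaine mothers are true hybrids.
4. If the dark lines shed some good pollen, use several donor heads per romaine head, but give this the least time.

Open a few crossed heads after seven to ten days and concentrate on whichever combination is filling. Good set with romaine pollen places the fault on the male side, so keep dark reds as mothers in later backcrosses, pollinating from the first flower. Failure in both directions suggests female infertility too, or a ploidy mismatch, which flow cytometry on a leaf will settle. Drop any tetraploids.

As a fallback, sow romaine and moderately red, fertile lines now, in three batches ten days apart, and trim spent, uncrossed heads to prolong the current flowering. You only need a few hybrids, but sow every seed, since a hemizygous parent passes a single insert to just half. These dark lines may have to stay hemizygous, so if you need true-breeding stock, consider the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.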